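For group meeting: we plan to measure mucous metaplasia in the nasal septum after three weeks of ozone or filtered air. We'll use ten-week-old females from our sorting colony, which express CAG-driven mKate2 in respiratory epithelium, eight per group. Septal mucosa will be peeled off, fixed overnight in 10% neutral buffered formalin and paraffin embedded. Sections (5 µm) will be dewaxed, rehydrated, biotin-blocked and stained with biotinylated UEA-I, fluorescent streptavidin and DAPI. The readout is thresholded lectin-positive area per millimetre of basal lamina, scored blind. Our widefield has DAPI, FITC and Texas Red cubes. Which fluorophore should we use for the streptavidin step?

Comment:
With DAPI taken by the nuclei, we are choosing between green and red. Our usual instinct for formalin-fixed tissue would be red, because autofluorescence is stronger through the FITC cube. These mice, however, make mKate2 in the very epithelium we are scoring, and with excitation near 588 nm and emission near 633 nm, it sits squarely in the Texas Red channel.

Would any still be glowing when we reach the microscope? Alcohols, xylene and hot wax destroy much fluorescent protein signal, but the loss varies with the protein and the processing. Formalin holds the protein in place, CAG drives plenty of it, and we rehydrate without any heat retrieval that might finish it off. Residual fluorescence is therefore a real risk. It would also be an awkward background to subtract, because three weeks of ozone can thicken the epithelium and change its cell composition. Reporter-positive area per millimetre could then differ by treatment and pass for a change in mucus, however well we blind the scoring.

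Green has its own background, but much of the brightest comes from red cells and connective tissue beneath the basal lamina, outside the region we measure. Ozone-exposed epithelium may also accumulate protein inclusions that fluoresce somewhat. Against that, mucin granules are densely packed with sugars, and biotin–streptavidin detection should put them well above the tissue's own glow. Endogenous biotin is already blocked and would affect either colour equally.

Fading could matter too, since a signal that dims while we focus and tile along the septum will lose area at a fixed threshold. That counts against fluorescein itself, but a more photostable dye fits the same cube and should hold up through ordinary widefield exposures.

We will use streptavidin–Alexa Fluor 488, and include a section without lectin from each exposure group so that we can set one common threshold above both backgrounds. We cannot say how much mKate2 will survive embedding, but we are quite sure green will serve us either way.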